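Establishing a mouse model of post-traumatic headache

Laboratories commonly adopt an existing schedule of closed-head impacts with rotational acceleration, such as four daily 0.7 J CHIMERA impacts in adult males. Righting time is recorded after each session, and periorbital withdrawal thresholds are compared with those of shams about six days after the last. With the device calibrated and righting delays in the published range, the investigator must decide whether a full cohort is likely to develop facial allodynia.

That decision also requires knowing where the piston lands. Impacts over bregma can clearly lower thresholds, whereas identical impacts about 5 mm forward may leave them near sham. Both delay righting similarly, so matching energy, impact count and righting time is insufficient. Align the head by external landmarks, center the strike over bregma, and verify contact with an inked piston. If thresholds do not fall, check placement before increasing energy. Because the supporting evidence is limited, pilot each new rig with sham, bregma and any alternative site, using equal impact energy.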